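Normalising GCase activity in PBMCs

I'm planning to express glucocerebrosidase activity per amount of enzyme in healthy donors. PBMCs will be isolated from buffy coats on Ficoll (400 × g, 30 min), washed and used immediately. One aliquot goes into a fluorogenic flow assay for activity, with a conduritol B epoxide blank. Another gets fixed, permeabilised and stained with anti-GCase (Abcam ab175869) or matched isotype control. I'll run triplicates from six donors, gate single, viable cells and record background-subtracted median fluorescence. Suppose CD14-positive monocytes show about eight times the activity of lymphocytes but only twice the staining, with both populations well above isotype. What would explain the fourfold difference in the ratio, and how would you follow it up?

The fourfold difference can't yet be read as greater activity per GCase molecule. It could come from off-target staining, greater substrate delivery in monocytes or a real difference in the enzyme's working state, and I would test the antibody first.

An isotype control estimates general antibody stickiness, but it doesn't reveal whether this antibody's binding site recognises other proteins in fixed cells. To explain the whole gap, that binding would have to be substantial. If true GCase signals were 8 and 1, adding 6 units of off-target signal to each would give 14 and 7, exactly your twofold difference. About 86% of lymphocyte staining would then be spurious. That is possible for a modestly abundant intracellular protein, and both populations would still sit well above isotype.

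Stain GBA1-knockout and parental cells, ideally a blood-derived line, using your exact protocol. Signal remaining in the knockout is off-target. Then sort monocytes and lymphocytes and measure GCase by a knockout-validated immunoblot or targeted mass spectrometry. A roughly eightfold protein difference would mean that monocytes simply contain more enzyme.

Also assay lysates of those sorted cells with 4-methylumbelliferyl glucoside and your inhibitor blank. This bypasses uptake, which matters because monocytes pinocytose much more than lymphocytes. If protein and lysate activity both differ twofold, the extra activity in intact cells points to substrate delivery or lysosomal conditions. If activity per verified protein remains fourfold higher, investigate enzyme maturation and activators such as saposin C.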